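When you give mice intranasal PKH26 to track resident lung macrophages through allergic inflammation, cells gated as dendritic cells turn transiently positive during the challenge week. Monocytes, eosinophils and neutrophils stay essentially negative. Checking only those cells, or only baseline, saline and endpoint samples, can therefore make the dye look more specific than it is. Check dendritic cells during the challenges, and measure the signal's size yourself.

Dendritic cells may engulf labeled cells, or labeled or autofluorescent macrophages may spill into their gate. Either way, identify macrophages by their markers before interpreting the dye.

The label also reaches both macrophage gates. With 75 µl of 13 µM dye given 18 hours before the first allergen exposure, expect about four fifths of cells in both the alveolar and interstitial gates to start positive. Interstitial labeling does not mean the method has failed.

Measure each compartment's baseline at an early harvest. The interstitial labeled fraction falls over time while the alveolar fraction holds, and pooling them hides the decline. A fall can reflect either recruitment or dye dilution.

Anyone inferring residency from this dye should compare dye plus allergen, dye plus time-matched saline, and allergen without dye during the challenge week. Gate dendritic cells, monocytes, granulocytes and both macrophage compartments before looking at PKH26, and set positivity thresholds with the dye-free mice.

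For challenges on days 7–11, start with day 8, when macrophage numbers surge, and day 11 or 12. These are reasoned choices rather than known peaks of labeling. Three or four mice per group is a starting screen that may miss a weak signal, and one negative day is inconclusive. Report labeled counts as well as fractions, because population sizes change.

Dendritic cells share CD11c, CD11b and MHCII with interstitial macrophages. Gating dendritic cells as CD68-low and macrophages as CD68-high is a workable way to separate them. If dendritic cells turn positive, first try stricter gating with CD64 and MerTK, and confirm that your macrophage results hold. A signal that vanishes with stricter gating points to macrophage spillover, while one that appears without dye points to autofluorescence.

This pattern holds for CD11b-positive lung dendritic cells in BALB/c mice exposed to house dust mite over two weeks. Check before relying on the dye's specificity in other strains, dendritic cell subsets or inflammation models. Baseline and endpoint samples remain useful for measuring labeling efficiency and retention.

By default, include challenge-week harvests with both controls, exclude dendritic cells by their markers, and judge each macrophage compartment against its own baseline.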